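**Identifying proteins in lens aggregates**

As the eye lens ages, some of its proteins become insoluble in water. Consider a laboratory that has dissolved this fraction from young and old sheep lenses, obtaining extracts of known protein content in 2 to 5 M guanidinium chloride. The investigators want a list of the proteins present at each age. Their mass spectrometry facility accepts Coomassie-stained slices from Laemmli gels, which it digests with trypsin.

Useful slices require resolved lanes, and guanidinium compromises a standard run by precipitating dodecyl sulfate. Prior cleanup is nevertheless often avoidable. Bring all extracts to about 3 M with water or 8 M stock, boil in Laemmli buffer, and promptly load equal protein amounts. Maintain 80 V until precipitate collects in the wells and dye penetrates the stacking gel. Then stop the current, flush the wells, and renew the running buffer. Flushing sooner risks losing sample. Finish, stain, and confirm distinct bands before cutting. Recovery remains uncharacterized, so test a known mixture with and without guanidinium.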